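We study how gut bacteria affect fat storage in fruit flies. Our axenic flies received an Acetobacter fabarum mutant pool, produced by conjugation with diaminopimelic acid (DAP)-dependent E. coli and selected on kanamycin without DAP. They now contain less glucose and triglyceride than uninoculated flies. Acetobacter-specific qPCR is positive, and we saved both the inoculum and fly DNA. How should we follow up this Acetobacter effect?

Begin by checking that it belongs to Acetobacter. The E. coli donor can outlast selection, unseen by your qPCR, although its persistence in flies is uncertain. Spread the inoculum, with and without DAP, under conditions verified to support donor but exclude Acetobacter. Air alone won't exclude it. Even if nothing grows, run E. coli qPCR on fly DNA against axenic flies, extraction blanks and donor-spiked material. Confirm signals with donor markers and culture. If confirmed, describe a mixed exposure and retest glucose and triglyceride with pure Acetobacter.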